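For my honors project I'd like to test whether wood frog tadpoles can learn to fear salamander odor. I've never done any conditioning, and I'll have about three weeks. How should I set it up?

Pair salamander odor with crushed tadpole cue once, then test with the odor alone. Wood frogs usually learn from one pairing, so three weeks is enough if animal care approval and tadpoles are in hand.

1. Use tadpoles reared from eggs, so they're naive, and spend the first week piloting doses and scoring.
2. Soak a tiger salamander in about 2 L of dechlorinated water for 24 hours. Feed it only worms beforehand, since a tadpole diet can itself cause alarm.
3. Settle tadpoles individually in 500 mL cups, with 20 to 30 per group.
4. Give one group 10 mL of odor plus 5 mL of fresh alarm cue, roughly one tadpole ground in 20 mL. Euthanize donors physically, as anesthetic could contaminate it. Give controls odor plus water, and a third group alarm cue plus water.
5. After an hour, move everyone to clean water.
6. A day or two later, count crossings of a center line for four minutes before and after adding odor, scoring blind. Test half of each group with water instead.

Learning shows as a drop in activity to odor in the paired group alone. Check first that your alarm cue makes spare tadpoles go still, and if learning is weak in the pilot, use two or three pairings.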